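Can a correction be the source of an error? To find alternative splicing on exon arrays, analysts subtract a gene's overall change from the change in each of its pieces. Some software exaggerates the overall change, making pieces of rising genes seem to be left out. Any correction can fail like this if its reference responds differently than assumed.

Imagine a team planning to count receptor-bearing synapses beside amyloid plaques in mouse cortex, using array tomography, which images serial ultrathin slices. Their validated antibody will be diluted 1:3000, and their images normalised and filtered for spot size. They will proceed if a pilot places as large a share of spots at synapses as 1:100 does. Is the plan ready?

That share has a reference too, with total spots in place of the whole gene. The team assumes that background will prop up the total as real signal fades. In fact both counts shrink together, so this reference hides a change where the gene estimate invented one. The pilot could pass while many synapses disappear.

With such processing, the share stays nearly flat over a hundredfold dilution, although detected synapses fall two- to eightfold. The team should compare synapses per volume at 1:25, 1:125, 1:625 and 1:3125 under one cutoff, and take a dilution that preserves them. The share is best used for choosing between antibodies.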